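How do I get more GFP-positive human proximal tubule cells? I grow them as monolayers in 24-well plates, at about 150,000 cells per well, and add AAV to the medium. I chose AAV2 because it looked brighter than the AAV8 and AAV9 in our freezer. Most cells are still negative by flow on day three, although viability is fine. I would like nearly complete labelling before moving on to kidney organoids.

Most people would turn up the dose, and then perhaps replace the promoter. Both can be expensive ways to compensate for a capsid that suits the cells poorly. AAV2 was merely the best in your freezer, and the leading candidate, AAV6, was missing.

In cultured human renal epithelium, changing from AAV2 to AAV6 can mean going from around one cell in ten to the great majority at the same dose. That hasn't been widely replicated, so confirm it on your cells.

Set up AAV6, AAV2 and vector-free wells, keeping the reporter cassette identical. Count an extra well and use 100,000 vector genomes (vg) per cell. For 150,000 cells, that is 1.5 × 10^10 vg, or 3 µL at 5 × 10^12 vg/mL. Run flow after 72 hours on live singlets, with the vector-free sample defining the negative population. Then reduce the winner's dose as far as coverage allows, watching viability and injury markers.

Begin with AAV6 in the organoids too, but take confocal stacks, as their interiors may not match your monolayers.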